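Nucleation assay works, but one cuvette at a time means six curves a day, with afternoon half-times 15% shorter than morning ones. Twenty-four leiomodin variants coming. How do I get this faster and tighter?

Move to a fluorescence plate reader, and fix the drift, which is probably warming or nuclei accumulating in your actin.

1. Hold the instrument and buffers at 25 °C. If drift persists, compare freshly spun actin with the morning's working stock.
2. Keep gel-filtered calcium actin on ice, exchanging to magnesium for exactly two minutes before each run.
3. Use black nonbinding plates with 100 µl of 2 µM actin (5% pyrene), reading at 365/407 nm every 10 seconds.
4. Start twelve wells with a multichannel, always including actin alone and wild type, and record the dead time.
5. Screen at one subsaturating concentration on three days in shuffled order, normalizing to each run's wild type. Then titrate the interesting variants.

Without a reader, a thermostatted four-cuvette changer gives about 24 curves daily.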